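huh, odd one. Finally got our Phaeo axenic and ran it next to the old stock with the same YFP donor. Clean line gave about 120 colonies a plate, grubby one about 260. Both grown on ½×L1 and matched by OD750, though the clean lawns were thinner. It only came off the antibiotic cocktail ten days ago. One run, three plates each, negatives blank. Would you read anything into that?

Not much yet. A twofold difference is within the usual variation between conjugations, and three plates from one run are really one comparison. At 120 colonies a plate with blank negatives, your clean line is perfectly usable.

If the gap is real, my first bet is that the cells are still recovering from the cocktail, which would fit the thinner lawns. Next is unequal input, since OD750 also picks up bacteria, debris and changes in cell shape. Bacteria alone would mean fewer diatoms in the old stock's sample, though, so they wouldn't explain its lead, whereas dead cells in the clean one could. The resident bacteria might also help Phaeo grow, but I'd only pursue that after excluding the other two.

Give the clean line another two or three weeks, with about three transfers in antibiotic-free L1. Then seed both sets of lawns with equal cell numbers from exponential cultures, harvest at four days and match by haemocytometer, at about 10⁸ cells per mating. While counting, check that both have a similar mix of fusiform and oval cells, since stress or picking a single colony can shift it. Split one donor prep between them, and if you want a proper answer, do that on three separate days and compare the ratio within each run.

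If the gap closes, it was recovery or noise. If the clean line stays behind every time, add back bacteria from the old stock for a few passages, using a roughly 1 µm filtrate checked for stray diatoms. A rescue points to the bacteria, while no change suggests you picked out a slightly different subline, in which case try another clean isolate or just plate twice as much.

If you want more colonies, add 5% LB to the ½×L1 agar you grow the lawns on. In stocks with few bacteria, it roughly doubles both the harvest and the exconjugants per cell. An axenic line may respond differently, so try it beside plain plates at matched cell counts.

Keep the old stock going meanwhile. It's also worth retesting the clean line in marine broth and with a DNA stain after those transfers, because suppressed bacteria can take a few weeks to reappear.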